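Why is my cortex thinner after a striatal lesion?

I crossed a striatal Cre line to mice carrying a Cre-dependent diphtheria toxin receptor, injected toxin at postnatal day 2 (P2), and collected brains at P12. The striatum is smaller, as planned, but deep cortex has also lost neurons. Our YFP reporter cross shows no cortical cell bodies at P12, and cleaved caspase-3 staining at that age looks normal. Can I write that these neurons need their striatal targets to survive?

Not yet, because the toxin may have killed them directly. Recombination is permanent, but fluorescence can fade, and very little receptor is enough to kill. Section undosed reporter pups at P2, your injection age, and treat even faintly labeled cortical cells as possible targets. Then stain for dying cells and microglia every day through P12, comparing with toxin-treated Cre-negative littermates. Unintended death can peak five or six days after dosing and then vanish, so your normal caspase stain settles little. That timing comes from one driver, so measure your own.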